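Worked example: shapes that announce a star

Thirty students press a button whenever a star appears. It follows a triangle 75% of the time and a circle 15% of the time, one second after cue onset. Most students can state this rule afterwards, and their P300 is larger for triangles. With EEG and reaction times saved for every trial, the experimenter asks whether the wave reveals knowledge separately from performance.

Even in students who know the rule, the enhancement may appear only when they use it. Within students, pair triangle and circle trials with reaction times within 5, 10 and then 15 ms, and average the amplitude differences. Next, using triangles alone, subtract the slowest third's amplitude from the fastest third's.

If the enhancement disappears at equal speed but returns between fast and slow trials, read it as cue use, and assess knowledge by questioning. Survival at every tolerance suggests sensitivity beyond speed. Laboratories disagree, so check both contrasts yourself.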